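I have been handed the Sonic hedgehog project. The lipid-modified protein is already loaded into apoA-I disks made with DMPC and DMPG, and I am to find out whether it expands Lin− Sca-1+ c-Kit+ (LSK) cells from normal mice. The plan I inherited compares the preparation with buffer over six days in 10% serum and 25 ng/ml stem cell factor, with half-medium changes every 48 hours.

What would these disks do without hedgehog? My first thought is that HDL restrains progenitors, making any gain a conservative estimate. But that idea comes largely from mutant or fat-fed mice and LDL-stimulated cultures. With normal cells in my medium, I should expect empty disks to lift both total and LSK numbers above buffer. I could end up crediting an inactive protein.

Could a blot clear the carrier? No, because the extra growth can occur without detectable β-catenin stabilization. I have to count cells.

I will make empty disks with the same lipid blend, match lipid, apoA-I and residual detergent, and feed all three arms together. For each well, I will record viable cells and multiply by the LSK fraction to get LSK number. Within each sort, empty divided by buffer gives me the carrier's effect, and loaded divided by empty gives me what hedgehog adds. Comparisons across sorts will be paired.

The evidence behind my expectation is slim, so I will also titrate empty disks for all six days.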